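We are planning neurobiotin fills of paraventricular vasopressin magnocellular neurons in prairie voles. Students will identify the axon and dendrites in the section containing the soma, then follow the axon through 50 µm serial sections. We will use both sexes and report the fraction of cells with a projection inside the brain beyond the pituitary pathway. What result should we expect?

Your students will choose one candidate from a small local view, and only that candidate will be investigated. When things that look alike at their start differ farther away, this kind of selection discards the evidence that could correct it. The resulting frequency partly measures the selection rule.

I can't give you a figure for voles, but I suspect that yours would be too low. In rats, these neurons can send several axon-like processes from the soma and proximal dendrites, and a centrally directed one may begin among the dendrites or in an adjacent section. Following only the obvious lateral axon would make that cell appear to serve the pituitary alone. The rat evidence is thin, so whether voles share this arrangement needs checking.

In your best fills, have the students list all processes at 100× across the neighbouring sections and trace each fully before classifying it. Extra axon-like processes, if present, should show as independent fibers that travel far without tapering or form extensive fine beaded arbors. Inspect the preoptic area, amygdala, lateral habenula and the margin of the third ventricle, and search past myelinated tracts where label stops. Count independent axons, collaterals and ambiguous beaded processes separately, mark connections across gaps as inferred, and present your fraction as a minimum.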